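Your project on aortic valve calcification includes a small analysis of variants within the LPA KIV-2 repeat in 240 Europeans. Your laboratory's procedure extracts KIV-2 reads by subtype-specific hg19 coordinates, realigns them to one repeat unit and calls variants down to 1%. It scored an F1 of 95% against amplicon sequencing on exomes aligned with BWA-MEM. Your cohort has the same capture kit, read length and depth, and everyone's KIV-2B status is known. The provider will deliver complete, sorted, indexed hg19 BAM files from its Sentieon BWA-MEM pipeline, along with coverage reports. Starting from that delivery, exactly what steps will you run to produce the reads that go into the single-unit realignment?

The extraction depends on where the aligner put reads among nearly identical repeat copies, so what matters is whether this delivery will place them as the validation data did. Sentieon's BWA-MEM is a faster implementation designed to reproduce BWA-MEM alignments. That design goal doesn't establish that this provider's run matches ours at KIV-2. I haven't been told its options or exact reference file, and two pipelines could agree almost everywhere while differing among near-identical kringles. Would I notice if they did? Coverage could look normal, and misplaced reads would simply turn up as plausible low-fraction variants. Remapping only the extracted reads wouldn't settle it either, because anything left outside the intervals would stay missing.

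I can't get from there to the size of the effect. Only experimental measurement at this repeat suggests that switching to a provider's Sentieon output can cost a substantial share of the accuracy, and that knowledge is slender, with the cause unresolved. Calls from a few samples run by both routes would show whether this delivery is affected.

Since the validation may not carry over, I'll name-group each whole BAM, convert it to paired FASTQ and remap all reads to hg19 with our validated BWA-MEM version, options and reference. From the new sorted, indexed files I'll extract each person's subtype-specific intervals, retaining ambiguous reads, and pass those to the single-unit realignment.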